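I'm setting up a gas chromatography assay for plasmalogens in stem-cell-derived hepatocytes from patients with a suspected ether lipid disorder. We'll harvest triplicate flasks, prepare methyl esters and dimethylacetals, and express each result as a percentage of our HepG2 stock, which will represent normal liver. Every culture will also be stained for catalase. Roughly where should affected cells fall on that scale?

Your scale depends on a reference chosen for its tissue of origin. A cultured line can keep many features of that tissue while falling short in one pathway, and a routine marker that doesn't depend on that pathway gives no warning. Dividing by such a reference inflates every result.

Here, catalase shows that one peroxisomal import route, PTS1, works, but it cannot tell you how much plasmalogen a cell contains. HepG2 levels differ between laboratories and can be very low. If your stock is low, deficient patient cells could score near 100%, and you would call them healthy. I can't predict a percentage until that stock has been measured.

Don't substitute the immortalized hepatocyte line IHH. It lacks PEX7, the receptor for the second import route, PTS2, so its plasmalogens and phytanic acid α-oxidation are markedly reduced despite punctate catalase. HepG2 does import PTS2 proteins, so even a good thiolase stain, which tests that route, wouldn't qualify it for your purpose.

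Use control skin fibroblasts as the assay's normal reference, and include hepatocytes derived from healthy donors for a matched comparison. Run your HepG2 stock in the same assay, calculating the ratio of C16:0 or C18:0 dimethylacetal to the corresponding fatty acid methyl ester. Keep it as a normal control only if its ratios are comparable to those of the fibroblasts.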